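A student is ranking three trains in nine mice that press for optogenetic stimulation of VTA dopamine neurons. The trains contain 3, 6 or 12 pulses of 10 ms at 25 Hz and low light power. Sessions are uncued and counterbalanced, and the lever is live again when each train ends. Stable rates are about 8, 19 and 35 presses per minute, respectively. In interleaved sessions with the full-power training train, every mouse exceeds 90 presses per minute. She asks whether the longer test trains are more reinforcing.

Compare the test rates with the fastest pressing the same animals can produce. Here the best test train draws less than half the rate seen at full power, and the three rates are well spread. The measure has room to move, so the ordinary comparison of press rates is appropriate.

Immediate re-arming misleads when even modest trains drive mice near their top speed. Different trains then look alike, and a lockout of about 1 s from train offset, or possibly a moderate press requirement, can separate them. These mice are far from that ceiling. Adding a wait could simply push the weaker trains to the floor.

Proceed with the existing sessions.

1. Count each mouse's presses over the same settled period in every session, such as the last five minutes.
2. Square-root transform the counts and average repeated sessions, so that each mouse contributes one value per train.
3. Run a repeated-measures analysis with pulse number as the within-subject factor. Compare 3 with 6 pulses and 6 with 12, correcting for the two comparisons, and plot individual animals.
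4. Confirm that availability was ample. Duration is (pulses − 1)/frequency + pulse width, giving 0.09, 0.21 and 0.45 s. Even the longest train could be delivered about 300/0.45, or 670, times in five minutes, far more often than these mice press.
5. Repeat the analysis without presses made during stimulation, since longer trains leave more time for them.

If the ordering holds, report that longer trains support more responding at this power and on this schedule. Include the full-power rates so that readers can see the headroom.

Schedule effects vary between laboratories, so check that headroom again whenever the power, expression level or cohort changes. For the present question, the student needs no further sessions.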